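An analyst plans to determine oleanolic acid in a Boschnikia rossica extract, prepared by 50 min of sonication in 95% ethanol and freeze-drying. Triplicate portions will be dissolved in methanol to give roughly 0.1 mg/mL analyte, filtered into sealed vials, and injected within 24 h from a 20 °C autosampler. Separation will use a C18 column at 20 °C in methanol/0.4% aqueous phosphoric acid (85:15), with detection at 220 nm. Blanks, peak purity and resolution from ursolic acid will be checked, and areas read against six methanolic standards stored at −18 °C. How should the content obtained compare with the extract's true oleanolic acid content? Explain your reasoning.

External calibration is accurate when the analyte dissolves fully, remains intact and gives a clean peak with the same response in samples and standards. At roughly 0.1 mg/mL, oleanolic acid is comfortably soluble in methanol and gives adequate signal at 220 nm. The likeliest interference, its isomer ursolic acid, is covered by the resolution check, supported by the blanks and peak purity assessment.

Samples wait at 20 °C while standards are kept at −18 °C, so decomposition in the autosampler would bias the result low. However, oleanolic acid is a robust triterpene whose hindered carboxyl group will not appreciably esterify in methanol within a day at room temperature. It meets the dilute phosphoric acid only during the run, as the standards do, and sealed vials prevent concentration by evaporation. Sonication efficiency affects recovery from the plant, but the quantity sought is the content of the extract itself.

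The content obtained should therefore agree with the extract's true content, within normal analytical error of roughly a few percent.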